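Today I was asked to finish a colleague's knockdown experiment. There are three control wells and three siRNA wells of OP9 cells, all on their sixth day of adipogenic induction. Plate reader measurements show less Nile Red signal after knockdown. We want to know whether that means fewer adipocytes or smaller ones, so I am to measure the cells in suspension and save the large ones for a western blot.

I must keep every pellet, along with its supernatant, until I have seen where the adipocytes went. At this age, OP9 should sediment across the whole 7–40 µm range, including plenty beyond 35 µm. Collecting only the surface could make both conditions look like failed inductions. Cultures such as C3H10T1/2 can give buoyant adipocytes, but that unexplained difference gives me no grounds to expect them here.

Before a gentle spin, I'll take a well-mixed reference from each well. Afterwards I'll search all levels of each tube for nucleated cells rich in lipid. Complete pelleting isn't established, so I'll match pellet counts and diameters to the references. A deficit above 30 µm could mimic a knockdown effect, and would send me looking for cells higher up or oil from burst ones.

Nile Red also labels many small cells, so my maturity calls will combine diameter with droplet pattern.

For the blot, I'll wash any floating layer, but I expect to need size separation. A calibrated micropillar chip should spare most large cells, whereas fluorescence sorting could lose half or more.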